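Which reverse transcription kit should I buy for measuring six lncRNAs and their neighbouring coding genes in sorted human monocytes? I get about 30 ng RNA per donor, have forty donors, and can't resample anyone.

I'd buy SuperScript IV VILO Master Mix with ezDNase. It works well at low input, and its random plus oligo(dT) priming covers lncRNAs with or without poly(A) tails. The brief DNase step needs no cleanup, which matters because single-exon lncRNAs are indistinguishable from genomic DNA by qPCR. Buy enough from one lot for forty donors plus pilots.

Your bigger constraint is dividing 30 ng among twelve targets and two or three reference genes. I'd put about 20 ng into a 20 µl reaction, use 3 ng for a no-RT control and keep the rest. After ezDNase, incubate for ten minutes at 25 °C, ten at 50 °C and five at 85 °C. Fifteen assays in duplicate then get about 0.6 ng per well, which suits most coding genes but may be marginal for lncRNAs.

So pilot the whole workflow at that input on monocytes from a spare donor, and let the result decide:

- If every target comes up before about Ct 30 to 32 with tight duplicates, run the cDNA directly.
- If any are later or erratic, add TaqMan PreAmp Master Mix for 10 to 14 cycles with pooled assays. Check against unamplified cDNA that relative levels hold, and remember that it can't recover transcripts missing from the input.
- If a lncRNA overlaps its neighbour on the opposite strand, place assays across unique splice junctions or outside the overlap, since this cDNA isn't strand specific. Where that is impossible, use standalone SuperScript IV with gene-specific primers on a separate aliquot.

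QuantiTect Reverse Transcription is a reasonable alternative if the pilot shows comfortable expression and cost matters.

Process the donors in batches balanced across your study groups, with a shared calibrator RNA in each, and aliquot the cDNA into low-binding tubes so one accident can't cost you a donor.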